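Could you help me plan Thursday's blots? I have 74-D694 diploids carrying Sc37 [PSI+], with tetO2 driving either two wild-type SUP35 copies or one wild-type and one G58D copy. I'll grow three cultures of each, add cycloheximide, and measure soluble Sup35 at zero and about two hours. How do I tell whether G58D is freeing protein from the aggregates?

Judge G58D against the wild-type cultures. Their soluble Sup35 will fall during the chase, while your heterozygote's should hold up, so waiting for a stronger band could make you miss the effect.

For each culture, work out R = soluble after / soluble before, and use boiled aliquots to confirm that total Sup35 is steady. Also chase the heterozygote with guanidine hydrochloride added to inhibit Hsp104; 3 mM is a sensible starting dose. If its R is above wild type's and guanidine reduces it, call that indirect evidence of enhanced disassembly, even with R near 1.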